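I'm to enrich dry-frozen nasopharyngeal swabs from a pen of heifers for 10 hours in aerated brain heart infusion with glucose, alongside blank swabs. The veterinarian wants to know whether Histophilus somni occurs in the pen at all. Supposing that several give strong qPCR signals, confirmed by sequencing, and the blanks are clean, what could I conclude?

There's one sampling time, and it suits the fast majority. A cutoff like that shortchanges whatever develops slowly, and can make it seem missing. H. somni is such a case: it can grow from swabs in this broth, whatever its pure-culture needs, but seems to peak around 14 hours, some four hours after total growth flattens. My signals may well be lower than they could be, and I may miss some carriers.

For that to mislead me, though, my conclusion would have to rest on a negative or on an amount. This one rests on confirmed positives. Stopping early can't put H. somni DNA into a tube, and finding further carriers would leave the answer at yes.

I'll keep the 10-hour harvest. If the results come out as supposed, I'll report that H. somni is present in the pen.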